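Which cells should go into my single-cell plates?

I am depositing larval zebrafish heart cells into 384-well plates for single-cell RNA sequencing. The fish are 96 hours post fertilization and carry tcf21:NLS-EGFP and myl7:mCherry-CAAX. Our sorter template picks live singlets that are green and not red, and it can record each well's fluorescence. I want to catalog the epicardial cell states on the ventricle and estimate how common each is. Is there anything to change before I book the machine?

Change the "not red" requirement. In these fish, some ventricular epicardial cells are faintly mCherry-positive. Your template would deny them a well and probably fill a disproportionate share of the plate with outflow tract epicardium, distorting your frequencies. Clustering cannot recover cells you never collected.

Before booking, examine intact hearts of the same age by confocal microscopy, with enough sensitivity for faint red. Use individual optical sections to separate epicardium from the muscle beneath, and tally green-only and double-positive cells by region.

If the double-positives are epicardial, deposit them too, recording each well's mCherry intensity. Set boundaries with nonfluorescent and single-color hearts, and compare the sorter's double-positive fraction with your tally. Real doublets remain possible, so sort some red-only cardiomyocytes as a reference. Epicardial wells should have more postnb, wt1a and aldh1a2 and far fewer sarcomeric transcripts. For a purely ventricular catalog, cut off the outflow tract before dissociation.

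The evidence covers only this reporter pair and age, and the size of the skew is unknown, so let your images guide you.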